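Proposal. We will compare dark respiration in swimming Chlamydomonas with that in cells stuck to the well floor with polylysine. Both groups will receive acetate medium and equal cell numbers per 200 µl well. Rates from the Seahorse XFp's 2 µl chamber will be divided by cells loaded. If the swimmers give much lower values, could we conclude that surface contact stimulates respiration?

Review. Your treatment also changes where the cells are relative to the sensor. Any local measurement rises when cells are gathered into the region being read, even if each behaves as before. Attached algae lie beneath the probe, whereas 99% of evenly dispersed swimmers lie outside its chamber. Geometry alone could produce your apparent stimulation.

Suspended cells can be measured, given their own load and denominator. For mouse sperm, about eight million per well give steady rates without tethering, with oxygen replenished by mixing between readings. That number is not established for algae, so titrate the swimmers until their signal clearly exceeds the blanks while oxygen still rebounds each cycle. Check for accumulation at the floor, which would inflate the corrected rate. Then count each mixed swimmer well after the run, and normalize to the cells in 2 µl.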